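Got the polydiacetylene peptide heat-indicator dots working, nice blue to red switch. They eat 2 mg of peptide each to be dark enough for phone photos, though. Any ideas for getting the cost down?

I would first make the dots smaller and thinner on a bright white backing. A phone only needs a spot 2 to 3 mm across, and polydiacetylene absorbs so strongly that tens of micrograms should be visible. Try 2 µL of a 10 mg/mL solution, which is 20 µg, on white nitrocellulose or filter paper, building up one to five layers with drying in between. A wax ring or prepunched disc stops it spreading.

If that is still too pale or expensive, these are the next options:

- Optimize the UV exposure, since much of your material may be unpolymerized. Try 15 seconds to 10 minutes at 254 nm and stop before the blue turns purple.
- Screen the solution pH, say 5, 7 and 9 for an acidic peptide, and keep whichever gives the darkest dots after UV. Acidifying until it gels can cost color, probably by altering the packing, and a runny neutral solution may do better. The optimum may differ with sequence and drying.
- Blend in a cheap commercial diacetylene such as 10,12-pentacosadiynoic acid, starting at 50, 75 and 90 mol% and mixing in a shared solvent. If you only need a heat indicator, it could replace the peptide entirely, though the switching temperature and reversibility may change.
- Add 1 to 2% polyvinyl alcohol if coffee rings are wasting color at the edges.

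For the photos, use diffuse light, lock the exposure and white balance, and include an unheated dot. The red to blue channel ratio can read dots that look faint by eye. Recheck the switching temperature on your final format before making a batch.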